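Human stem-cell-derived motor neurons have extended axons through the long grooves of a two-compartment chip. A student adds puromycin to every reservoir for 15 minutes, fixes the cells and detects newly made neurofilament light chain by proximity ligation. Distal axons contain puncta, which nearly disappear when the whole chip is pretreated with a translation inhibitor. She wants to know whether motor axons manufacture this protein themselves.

Start with what produces a punctum. With puromycin everywhere, axonal signal consists of background, local products and any contribution from the somatic side. Global inhibition removes both of the last two terms, so it cannot separate them.

Distance cannot eliminate the somatic term either. Covering 750 µm in 900 seconds takes 0.83 µm/s, which fast transport can manage, and even a small fraction of somatic output could matter.

The terms must therefore be separated during labelling. Give sister chips identical pulses, keep the treated side at lower volume to oppose leakage, and fix immediately. Count puncta per tubulin-positive axonal area at matched distances, across independent cultures.

- Axonal inhibitor followed by axonal puromycin gives B, the background.
- Axonal puromycin alone gives A = B + local signal, provided the cell bodies stay unlabelled.
- Somatic puromycin alone, confirmed by somatic puncta, gives S = B + crossover.

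Thus A > B supports local synthesis, A > S strengthens the case, and (S − B)/(A − B) roughly sizes crossover. A contains no somatic term, so never subtract S. Evidence on crossover is thin and its mechanism unknown, so measure S for this protein.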